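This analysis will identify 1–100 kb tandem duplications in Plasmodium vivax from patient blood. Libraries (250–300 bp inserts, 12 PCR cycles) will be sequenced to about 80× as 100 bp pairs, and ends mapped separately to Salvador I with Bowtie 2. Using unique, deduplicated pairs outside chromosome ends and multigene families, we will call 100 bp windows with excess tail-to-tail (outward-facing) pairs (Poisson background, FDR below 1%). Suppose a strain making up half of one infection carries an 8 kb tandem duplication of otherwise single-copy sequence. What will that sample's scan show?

Your scan responds to fragments crossing the junction between the two copies, whose ends map facing outward and nearly 8 kb apart on Salvador I. At 80× with 200 bases per pair, you have about 0.4 fragments starting per base, or 0.2 from the carrier strain. Both reads map cleanly when the junction falls in the unsequenced 50–100 bp gap, giving roughly 10–20 informative pairs, assuming 80× is your parasite coverage. They remain uniquely mappable because the reference has only one copy.

Could you get that without a duplication? Library chimeras can face outward, but their positions are scattered, and deduplication removes their PCR copies. Even if 0.1–1% of pairs were affected, you would expect only about 0.1–1 such reads per window. Artefacts from short or circularised fragments would span hundreds of bases. Mismapping can produce real clusters, but mainly in the repeats and gene families you have excluded. Without a duplication, this single-copy locus should show occasional stray pairs, very unlikely to link the same two positions.

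Splitting the reads between adjacent windows could weaken significance, but they start within only about 100 bp at each end, so the best window should usually retain around ten.

You should see two narrow, significant peaks, each one or two windows wide, just inside the duplication's boundaries and linked by roughly 10–20 outward-facing pairs. The interior will show no excess of such pairs, but its depth should rise about 1.5-fold, to roughly 120×, supporting the call.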